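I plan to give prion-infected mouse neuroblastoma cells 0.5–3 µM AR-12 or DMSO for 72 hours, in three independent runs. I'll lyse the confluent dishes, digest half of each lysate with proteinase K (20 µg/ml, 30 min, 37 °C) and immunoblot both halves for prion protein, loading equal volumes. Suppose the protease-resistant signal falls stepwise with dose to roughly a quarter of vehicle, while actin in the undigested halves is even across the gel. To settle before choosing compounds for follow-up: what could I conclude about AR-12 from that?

Proteinase K testing was developed on infected brain, and it relies on resistant prion aggregates, digestible normal prion protein and a comparable ratio of protease to total protein. Infected neuroblastoma lysates supply the first two, but a drug could upset the third by killing cells.

So I wonder whether toxicity explains the fall, since fewer cells would mean both less prion protein loaded and harsher digestion. That would require substantial cell loss. Yet the dishes are confluent, and actin is even with equal volumes loaded, so no protein normalization is hiding a shortfall. Mild stress remains possible, but is unlikely to explain a 75% drop. Slower division would, if anything, let aggregates accumulate in each cell.

I would conclude that AR-12 lowers protease-resistant prion protein dose-dependently in these cells, by about three quarters at 3 µM over 72 hours, without gross cell loss, and that it deserves follow-up. This doesn't yet distinguish faster clearance from reduced formation, or show a cure. I would check the undigested halves for a large change in total prion protein, then test longer treatment followed by drug-free passages to see whether the signal returns.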